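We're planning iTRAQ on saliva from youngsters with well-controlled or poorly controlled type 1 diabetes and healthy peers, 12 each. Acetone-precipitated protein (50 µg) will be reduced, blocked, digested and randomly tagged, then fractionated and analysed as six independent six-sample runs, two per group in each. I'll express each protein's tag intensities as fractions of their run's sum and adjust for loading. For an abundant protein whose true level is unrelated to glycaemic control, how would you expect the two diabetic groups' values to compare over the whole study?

The protein first passes through precipitation, redissolution and digestion, and some is left behind at each step. Losses characteristic of that protein should be similar across groups, while tube-to-tube variation adds scatter. Random tagging keeps channel differences from tracking glycaemic control. Once the six samples are pooled, their peptides share the same fractionation losses and ionisation conditions.

The absence of a common reference raises the question of whether differences between runs survive. A run that recovers twice as much of a peptide doubles all six reporters, so the factor cancels on division by their sum. Each denominator also contains two samples from every group, making it a comparable internal reference. Its remaining variation affects both diabetic groups together. To create a difference, a batch effect would have to favour one group repeatedly within runs, which this design gives it no reason to do. An abundant protein should also be measured in all six runs, and co-isolated peptides would mainly compress ratios towards one.

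The remaining concern is that taking 50 µg measures a share of salivary protein. If poor control added a great deal of other protein, for example from inflamed gums, an unchanged protein would appear lower. A 20% fall would require about 25% more total protein, and nothing given suggests such a shift. Adjusting loading by the median across proteins further limits the influence of a few dominant species.

The two diabetic groups should therefore have essentially equal values over the study, with a ratio near 1 and only sampling and measurement scatter between them. If the healthy peers have the same level too, each sample's fraction will average about one sixth, or 0.167. The comparison is sound without a reference channel, with run treated as a block in the analysis.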